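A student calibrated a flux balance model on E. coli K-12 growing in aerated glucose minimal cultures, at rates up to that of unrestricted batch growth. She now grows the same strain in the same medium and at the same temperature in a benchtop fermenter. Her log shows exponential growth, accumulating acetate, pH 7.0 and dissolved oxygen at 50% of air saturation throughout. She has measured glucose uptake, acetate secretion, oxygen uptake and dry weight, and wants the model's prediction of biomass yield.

Question 1. Most people would first keep the existing parameters and enter the new rates. Is that appropriate here?

Answer. Yes. The concern with reusing parameters arises when an aerobic calibration is applied to anaerobic growth. Total ATP maintenance, the non-growth-associated cost plus the growth-associated cost times growth rate, is about 70 mmol/gDW/h in fast aerobic E. coli. Without oxygen it is around 20 and almost flat across growth rates, so both terms would need replacing. Her dissolved oxygen stays at 50%, however. These cells are respiring, just as the calibration cultures were. Acetate overflow is normal during fast aerobic growth on glucose.

Question 2. How should she calculate the yield?

Answer. She should follow the ordinary procedure. First, she expresses her measured exchange rates in mmol/gDW/h. Second, she leaves the biomass reaction and maintenance bound unchanged and keeps oxygen uptake open. Third, she fixes glucose uptake and acetate secretion at their measured values, since a basic flux balance model may not predict overflow by itself. Fourth, she maximizes growth. Finally, she divides predicted growth rate by glucose uptake to obtain gDW per mmol of glucose. Dividing again by 0.180 g/mmol gives grams of biomass per gram of glucose.

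Her fitted maintenance may partly compensate for overestimated respiratory efficiency, but that compensation still applies in an aerated vessel. Substituting the anaerobic value would undercharge the cells and inflate the predicted yield.

Question 3. How can she tell whether the answer is reliable?

Answer. Laboratories do not all find the same maintenance values, so her own measurements are the best test. She should compare predicted growth with the slope of the natural logarithm of dry weight against time, and predicted oxygen uptake with the measured rate. Neither was imposed on the model. If both agree within experimental uncertainty, she can report the yield using her existing calibration.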